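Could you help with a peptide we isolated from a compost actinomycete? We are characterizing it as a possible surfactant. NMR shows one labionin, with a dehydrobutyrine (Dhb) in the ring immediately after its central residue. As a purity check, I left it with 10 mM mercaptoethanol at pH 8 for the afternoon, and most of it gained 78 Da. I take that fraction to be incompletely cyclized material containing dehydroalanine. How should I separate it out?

Your Dhb sits beside labionin's quaternary carbon, where it looks shielded but can be strongly activated, probably by ring distortion. Pure product could therefore be mostly labeled within hours, so postpone the separation. Incubate 10 µM peptide with 10 mM mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, and measure at one and five hours. Include a linear Dhb analogue, which should barely react. Given your NMR structure, a single, steadily growing adduct fits activated Dhb. Evidence for this effect covers only one scaffold, so the control matters.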